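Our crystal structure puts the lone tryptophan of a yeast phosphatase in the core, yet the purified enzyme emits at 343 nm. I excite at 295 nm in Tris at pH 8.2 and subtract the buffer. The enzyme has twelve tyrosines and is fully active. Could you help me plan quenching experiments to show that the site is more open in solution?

Find out what is emitting before you quench it. Some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. It can make a buried tryptophan look exposed and distort quenching slopes.

Replace the tryptophan with phenylalanine and measure that variant at the same concentration, pH and settings. If emission is negligible, proceed with quenching. If it emits, label the original site with 7-azatryptophan, excite at 310 nm and detect near 380 nm. Verify that unlabelled enzyme gives no band and that labelling preserves activity and kinetics.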